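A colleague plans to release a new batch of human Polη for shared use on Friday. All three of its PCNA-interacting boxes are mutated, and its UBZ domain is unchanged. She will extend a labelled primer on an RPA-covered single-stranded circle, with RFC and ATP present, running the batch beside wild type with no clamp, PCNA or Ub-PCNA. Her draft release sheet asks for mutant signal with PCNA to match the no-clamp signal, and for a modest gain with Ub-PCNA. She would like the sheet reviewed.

Change both mutant criteria to "less extension than in its own no-clamp lane." In this system PCNA inhibits the triple mutant, and so does Ub-PCNA. The intact UBZ cannot produce a net gain without at least one PIP box. As drafted, the sheet would reject a batch that behaves exactly as it should.

The lane layout can stay. Run it at 0.25, 0.5 and 1 nM polymerase, and make sure the no-clamp signal leaves room to see a decrease. Add a reference preparation so that basal activity can be judged separately from the clamp response.

The sheet should also require stimulation of wild type. If that is missing, the assay needs troubleshooting first. A flat or stimulated mutant calls for checking its identity and the reaction conditions before anything is thrown away. Any numerical limits should come from her own replicates of verified material.

If wild type rises, basal activity is normal and both clamps lower mutant extension, she should sign off this test, keeping identity and purity as separate checks.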